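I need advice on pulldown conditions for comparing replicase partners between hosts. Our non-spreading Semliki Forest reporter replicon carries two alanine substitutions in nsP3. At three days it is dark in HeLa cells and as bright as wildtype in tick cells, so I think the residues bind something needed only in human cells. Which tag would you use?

Late signal comes from repeated, error-prone copying, during which wildtype revertants can overtake a mutant in just one host. Before choosing tags, sequence DNase-treated input and tick cell RNA from 24, 48 and 72 hours by RT-PCR, including a no-RT control. At each altered base, divide wildtype peak height by summed peak heights. If that fraction climbs, the residues matter in ticks too, and brightness misstates mutant fitness. Repeat from a fresh, verified clone, since contamination looks similar. Claim tolerance only with stable sequence throughout the replicon and normal early kinetics.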